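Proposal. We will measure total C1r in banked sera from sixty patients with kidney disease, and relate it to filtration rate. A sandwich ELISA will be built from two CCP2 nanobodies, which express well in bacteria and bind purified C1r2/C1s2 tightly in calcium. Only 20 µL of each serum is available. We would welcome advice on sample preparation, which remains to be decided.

Review. The volume is ample. My concern is that the binding evidence comes from an incomplete version of the complex found in the samples. Affinity says how firmly a reagent holds an available site, and nothing about whether the native surroundings leave that site available. In flow cytometry, for example, an antibody nearly loses the protease ADAM10 on dying cells even as its activity climbs, probably because its site becomes pressed against the membrane.

Nearly all your C1r will be inside C1, whose C1q was missing from the binding measurements. You risk readings near blank, and the loss of any relationship with kidney function.

Please resist carrying calcium over from the binding buffer. CCP2 nanobodies can fail to detect serum C1r, probably because intact C1 occludes their epitopes, and this occurs even at 1:100, where calculations may predict dissociation. Specify 5 mM EDTA in PBS with 0.05% Tween-20 and 0.5% BSA. Add 5 µL of serum to 495 µL, dilute further as needed, and treat standards alike. Validate against matched EDTA plasma from a few volunteers, because a spike could be recovered while native C1r stays hidden.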